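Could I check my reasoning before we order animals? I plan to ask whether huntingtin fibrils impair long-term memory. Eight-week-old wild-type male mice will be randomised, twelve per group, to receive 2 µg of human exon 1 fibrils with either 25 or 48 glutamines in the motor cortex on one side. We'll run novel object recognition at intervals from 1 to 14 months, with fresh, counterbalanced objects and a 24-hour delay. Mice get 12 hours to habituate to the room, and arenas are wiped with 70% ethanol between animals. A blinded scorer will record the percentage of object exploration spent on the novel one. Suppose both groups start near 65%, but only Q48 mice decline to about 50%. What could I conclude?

Let's draw the two curves: both start at 65%, and only Q48 sinks to chance. Both groups share the surgery, protein dose, ageing and repeated testing, so we can't blame those alone. The same goes for room habituation and ethanol wiping. What else could pull one curve down?

We injected motor cortex, so we should consider movement. But our score is a proportion, and a slower mouse that remembers should still favour the new object. To erase that preference, the impairment would have to leave mice barely sampling the objects, or strongly biased to one side. That seems unlikely from one small injection, and we can check exploration times and side preference in the same sessions, including training.

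Next we ask whether 50% means forgetting. Mice that never encoded the objects, or lost interest in novelty, would score the same. Their early 65% shows they could originally do the task, and normal exploration would argue against apathy. We would need a short-delay test only to claim that retention fails while initial learning is spared.

So your reasoning holds, and we can order the animals. Provided the groups diverge in a direct group-by-time comparison and exploration remains adequate, we can conclude that Q48 fibrils cause a delayed impairment of 24-hour object recognition memory relative to Q25 fibrils in male wild-type mice. We wouldn't have shown that fibrils spread or seeded mouse huntingtin, or, without a vehicle group, that Q25 is entirely harmless.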